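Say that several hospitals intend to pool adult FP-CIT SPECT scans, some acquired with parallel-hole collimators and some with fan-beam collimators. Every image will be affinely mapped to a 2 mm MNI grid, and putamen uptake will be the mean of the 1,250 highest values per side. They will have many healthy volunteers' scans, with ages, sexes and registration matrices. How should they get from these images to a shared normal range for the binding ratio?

Pooling fixed-count ratios is customary, but in such scans they run higher in smaller heads. One possible explanation suggests a correction.

Registration multiplies volumes by DET, the native-to-template determinant, so intracranial volume is proportional to 1/DET. If striatal volume follows intracranial volume^0.4, its registered volume follows DET^−0.4 × DET = DET^0.6. Sampling a constant fraction would then require N = round(1,250 × DET^0.6).

The benefit is unconfirmed for these collimators, so regress healthy ratios on DET, age and sex with both counts. If the positive slope shrinks without reversing and the spread narrows, build the range with N.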